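High apparent blood flow beside the brain's fluid spaces is easily taken at face value. Some of it is bookkeeping. Perfusion MRI tracks labelled water, and a model that allows none in the fluid books that share to the neighbouring tissue.

A large rate constant for pollutant uptake by microplastic can be equally deceptive. If the fitted curve must rise from zero as one exponential, a quick initial surge gets counted in that constant. Each model omits a contribution and misreports something else in consequence.

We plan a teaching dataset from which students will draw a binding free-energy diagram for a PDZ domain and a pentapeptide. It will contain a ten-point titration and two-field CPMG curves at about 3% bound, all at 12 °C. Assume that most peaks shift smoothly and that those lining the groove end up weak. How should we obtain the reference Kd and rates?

We too must choose what the model may ignore, knowing that its free parameters will inherit the omission.

| Case | Tempting restriction | Omission | Consequence |
|---|---|---|---|
| MRI | No fluid term | Label in fluid | Flow too high |
| Plastic | One curve from zero | Early surge | Constant too high |
| CPMG | Equal R2 values | Exchange among bound conformations | Bound population too low |

The last direction is a fact about CPMG that the analogies cannot supply. Even with a short peptide, Kd can be overestimated tenfold while |Δω| is right, making the diagram's bound well too shallow.

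Check that the groove peaks stay weak near saturation, allowing for residual free-bound broadening. Take Kd from fast-exchanging titration peaks, and use it with the concentrations to fix the bound population, pB. Fit separate free and bound R2 values with one shared kex, then calculate koff = (1 − pB)kex and kon = koff/Kd.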